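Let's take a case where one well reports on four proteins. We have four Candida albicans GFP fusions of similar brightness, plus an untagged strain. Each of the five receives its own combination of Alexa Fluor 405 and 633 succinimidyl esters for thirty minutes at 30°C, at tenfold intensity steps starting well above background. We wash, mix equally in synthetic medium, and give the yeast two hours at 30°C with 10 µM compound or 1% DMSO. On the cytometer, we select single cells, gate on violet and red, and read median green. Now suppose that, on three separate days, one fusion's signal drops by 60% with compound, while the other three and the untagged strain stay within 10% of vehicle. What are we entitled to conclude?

The barcode is attached to the cell wall, and two hours gives Candida time for roughly one division, so we might wonder whether growth scrambles the identities. But a bud builds mostly new wall, leaving the mother with her label and the daughter nearly dark. Since all five barcodes start well above background, those daughters fall outside our gates. Even a twofold loss from a mother would be small against tenfold spacing, and selecting single cells removes clumps of mixed strains. We are therefore reading the original labelled cells, correctly assigned.

Those cells also shared one well and one dose. A general effect on GFP fluorescence or cell size should have moved the other three similarly bright fusions, while the untagged strain shows that autofluorescence held steady.

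We can conclude that the compound reproducibly lowers this fusion's signal by about 60%, selectively among the four tested, most likely because there is less of the protein per cell. Whether it is made more slowly or degraded faster is our next question.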